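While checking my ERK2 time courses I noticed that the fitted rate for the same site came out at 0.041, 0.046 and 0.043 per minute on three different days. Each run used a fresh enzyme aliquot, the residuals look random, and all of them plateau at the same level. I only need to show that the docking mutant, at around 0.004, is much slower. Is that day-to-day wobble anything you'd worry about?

No, that is good reproducibility. Your rates average 0.043 per minute with a standard deviation of about 6%, which is normal for separate enzyme aliquots and tiny beside a roughly elevenfold difference.

Report the three individual rates with their mean and standard deviation, and do the same for the mutant, ideally from runs alongside wild type at the same enzyme concentration.

The mutant's half-time is nearly three hours, compared with 16 minutes for wild type, so it may not plateau within your time course. If so, fix its plateau at the wild-type value when fitting, or compare initial slopes. Either will support your conclusion.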